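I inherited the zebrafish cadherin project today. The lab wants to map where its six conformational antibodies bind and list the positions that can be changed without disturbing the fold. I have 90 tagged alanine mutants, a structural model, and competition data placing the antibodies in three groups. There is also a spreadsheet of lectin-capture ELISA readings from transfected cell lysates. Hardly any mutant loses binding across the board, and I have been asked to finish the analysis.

These readings arise after detergent pulls the cadherin out of its membranes and a lectin retains molecules with suitable glycans. Either step might change what the antibodies see, and excess reagent could conceal partial losses. So my spreadsheet could look this healthy even if many mutants bind poorly in cells.

The main job, then, is to repeat the panel by flow cytometry on fixed, permeabilized cells. I must include the mutants that passed, since any missed defects are among them. If I cannot run all 90, my sample needs conserved and buried positions.

First I'll titrate lysate and antibodies against wild type to find the linear range, aiming for cell staining more than five times background. I'll convert readings to percentages with 100 × (mutant − mock)/(wild type − mock). Anything with a tag signal below roughly 40% gets set aside. Of the rest, I'll flag a mutant as possibly globally misfolded if all six antibodies drop under 50%, using that rule for both assays.

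Next I'll compare calls by mutant and by structural region, sorting them into retained in both, impaired in both, and format-dependent. Replicates should separate true conflicts from wobble around the cutoff. For true conflicts I'll measure surface delivery. An adhesion defect would show that a residue matters, though it wouldn't prove misfolding.

Only then will I map epitopes among unflagged mutants. A candidate needs less than 25% binding by the test antibody and more than 75% by noncompeting controls. I'll inspect the model, because a residue propping up a site from behind can also qualify.

I don't know whether this cadherin will show a gap. The evidence is too limited to supply a correction factor, and cytometry can miss things too. If I get no cell data, I'll report binding retained after solubilization and lectin capture, leaving fold tolerance unresolved.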